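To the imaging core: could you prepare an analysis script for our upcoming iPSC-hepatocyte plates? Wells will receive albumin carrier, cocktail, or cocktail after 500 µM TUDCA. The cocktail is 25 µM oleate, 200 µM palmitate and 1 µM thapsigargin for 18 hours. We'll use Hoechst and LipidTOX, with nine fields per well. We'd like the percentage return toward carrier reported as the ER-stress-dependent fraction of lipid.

Thanks for writing before you plate. Your score spans the whole distance between no treatment and a strong mixture, while the intervention is aimed at one component. Whatever the remaining components produce independently gets counted as failed rescue, and the stronger they are, the worse the score.

In your case the fatty acids alone roughly triple the carrier signal, and no well would reveal that. They may also, with thapsigargin, impose more stress than TUDCA can handle, though this explanation is untested. Our script would probably return a value near zero, which readers would take to mean that ER stress has no role.

We can't repair that in software, because 200 µM palmitate can leave no trace of a rescue that TUDCA does achieve at 0–50 µM. Please plate 0, 50, 100 and 200 µM, all with 25 µM oleate, in all four combinations of thapsigargin and TUDCA, including neither. With carrier, TUDCA-only and thapsigargin-only controls, triplicates take 57 wells.

For each load we'll export lipid per cell for fatty acids alone (F), added thapsigargin (S), and thapsigargin plus TUDCA (R). We'll report (S − F)/S as the stressor's share and (S − R)/(S − F) as the portion of it rescued, flag loads where S is too near F to trust, and treat 0 and 50 µM as your primary results.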